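A rule drawn from familiar examples makes its mistakes on the unfamiliar ones, and what survives then seems to vindicate the rule. Consider choosing protein models for computational drug screening. Keeping only those that hold a ligand as the crystal does can eliminate the best performer, possibly because an unusually shaped pocket suits other drugs. However carefully you rank the remaining models, you won't find it again.

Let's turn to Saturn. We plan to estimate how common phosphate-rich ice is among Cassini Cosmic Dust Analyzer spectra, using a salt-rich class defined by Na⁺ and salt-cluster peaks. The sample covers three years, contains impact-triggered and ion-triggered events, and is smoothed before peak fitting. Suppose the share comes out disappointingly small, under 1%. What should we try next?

Our search sits downstream of a classification, and polishing the survivors can't reveal what a classification has turned away. The salt-rich class is our shortlist of models, and the sodium line is the expected pose. An event triggered by Na⁺ lacks that line. Chloride and carbonate grains are still recognized from their clusters, but phosphate grains apparently aren't, so we'd think them rarer than they are.

The modeller can reinstate intact models, whereas our rejects are incomplete. We therefore need a subset where everyone had a fair chance. Find the impact-triggered share of the class, f, typically about 0.36. If all k phosphate spectra are impact-triggered, the probability of that by chance is f^k. If this is small, divide k by the impact-triggered salt-rich count alone. The share will probably rise nearly threefold, though the supporting evidence is slender. Report it with an exact binomial interval, beside the original as a low estimate.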